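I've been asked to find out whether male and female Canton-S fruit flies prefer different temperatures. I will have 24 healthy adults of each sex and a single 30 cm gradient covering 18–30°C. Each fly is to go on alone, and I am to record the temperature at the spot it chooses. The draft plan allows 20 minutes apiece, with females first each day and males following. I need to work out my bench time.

That order would push the males' values upward, since Canton-S preference warms over the day. The long wait is also unnecessary, because lone adults of this strain on a 30 cm gradient average about the same at three minutes as at 10–20. I'll record each fly's temperature at three minutes and allow two more for swapping flies and rechecking the gradient. That fits 24 into two hours. I'm booking 2:30–4:30 pm on two days and alternating the sexes, with twelve of each per day.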